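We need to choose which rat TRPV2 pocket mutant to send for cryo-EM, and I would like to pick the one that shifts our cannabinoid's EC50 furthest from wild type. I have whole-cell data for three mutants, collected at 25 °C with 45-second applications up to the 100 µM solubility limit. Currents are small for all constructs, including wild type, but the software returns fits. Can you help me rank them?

Remeasure the curves before ranking them. With a weak agonist, 45-second responses are probably unfinished, so a mutation that changes activation speed could pass for one that changes potency. Sensitization alone may leave that error intact, because even enlarged currents can climb for minutes at 25 °C.

1. Check each construct's heat threshold and standing current at 42 °C, since mutations can alter both. That temperature is only a working choice and may not suit them all.
2. Using calcium-free solutions and one cell per coverslip, prime with one drug-free ramp to about 60 °C.
3. Keep the cell at 42 °C, obtain a baseline, and take each ascending concentration to its plateau. Include equally heated vehicle and untransfected controls.
4. Fit the Hill equation to baseline-subtracted currents, then divide each mutant's apparent EC50 by the wild-type value at the same voltage.

Rank those ratios only where the curves flatten near the top. Mark any mutant still rising steeply at 100 µM as unresolved. Even a sound shift can reflect gating rather than binding.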